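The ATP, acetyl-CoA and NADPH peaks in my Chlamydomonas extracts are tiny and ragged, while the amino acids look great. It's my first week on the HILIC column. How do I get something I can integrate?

My best bet is that these three are sticking to metal in the flow path. All are heavily phosphorylated, and good amino acid peaks suggest the system is otherwise working.

To find out, inject a fresh 5 µM mix of the three standards, then the extract alone and spiked with that mix. Bad standards point to the LC method, good standards with a weak spike point to the matrix, and a good spike points to extraction losses or too little material.

- If the standards are bad, add 5 µM medronic acid to the mobile phases and make several conditioning injections of extract. Use 10 to 20 mM ammonium carbonate or acetate at about pH 9 against acetonitrile, since acidic amino acid methods handle phosphates poorly. Check your column's pH limit first, as many silica phases won't tolerate this. Allow at least ten column volumes to re-equilibrate.
- If only the standards look good, salts from the medium are probably suppressing the signal or distorting the peaks. Remove the medium thoroughly and inject just 2 µL in roughly 60% acetonitrile. Much more water spoils peak shape, while much more acetonitrile can precipitate nucleotides.
- If the spike looks good, improve the harvest, since these compounds turn over in seconds. Quickly filter about 10 million cells under their growth light and drop the filter into 1 mL of cold 40:40:20 acetonitrile/methanol/water with 0.1 M formic acid. After a few minutes, neutralize with about 85 µL of 15% ammonium bicarbonate, because acid destroys NADPH. Spin, skip drying, and run that day from a 4 °C autosampler.

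Also check that you have at least 12 points across each peak, since too few can make it look ragged. Use negative mode for ATP and NADPH, and try positive for acetyl-CoA.

If the standards still tail, move to a PEEK-lined polymeric zwitterionic column, or use enzymatic assays for ATP and NADPH.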